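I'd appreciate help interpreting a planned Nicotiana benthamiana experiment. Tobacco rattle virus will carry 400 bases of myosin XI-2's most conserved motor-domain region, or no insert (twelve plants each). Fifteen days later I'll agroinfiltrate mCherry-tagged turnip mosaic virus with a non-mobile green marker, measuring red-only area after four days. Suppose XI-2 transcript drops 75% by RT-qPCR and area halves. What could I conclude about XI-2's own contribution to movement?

I'll start with what the red-only area measures. It marks tissue the virus has reached beyond the cells that received the construct, so halving it suggests reduced cell-to-cell spread. The RT-qPCR tells me that XI-2 transcript fell, but says nothing about what else fell with it.

That matters because the 400-base insert is diced into small RNAs of about 21 to 24 nucleotides, which can silence any transcript with a close enough match. The most conserved part of the motor domain is exactly where I'd expect such matches with other class XI myosins, including XI-K and XI-F, as well as any second XI-2 copy in this allotetraploid plant. Only a few shared stretches are needed, so co-silencing is likely. These myosins overlap in function, so their loss could account for much of the effect. If XI-2 contributed nothing, could I still see a 75% transcript drop and half the area? Yes, and the empty vector would not reveal it.

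I also wonder whether slower replication or poorer cell health could shrink the detectable red area. Depleting several myosins can impair growth and intracellular transport, so this is plausible, though secondary to the problem of gene identity. Comparing red intensity in the green primary cells would help assess it.

I would conclude only that a construct targeting a conserved myosin region reduces spread, consistent with a role for one or more myosins. XI-2's own contribution could be all, some or none of that. To isolate it, I'd use two non-overlapping fragments from the untranslated regions or divergent tail sequence, screened against the transcriptome for matches of about 21 bases, alongside a similarly sized non-plant insert control. I'd then measure XI-2 and its relatives with specific primers outside the inserts. If both fragments reduce spread while sparing the other myosins, I could credit XI-2.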